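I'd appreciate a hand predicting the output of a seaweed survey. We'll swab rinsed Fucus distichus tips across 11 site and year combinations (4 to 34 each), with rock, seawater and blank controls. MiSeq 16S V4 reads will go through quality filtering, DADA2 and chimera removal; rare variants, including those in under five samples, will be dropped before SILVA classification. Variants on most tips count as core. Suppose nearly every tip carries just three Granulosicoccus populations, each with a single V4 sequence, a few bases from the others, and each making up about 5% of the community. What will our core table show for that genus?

I'll follow the three sequences through the pipeline. At about 5% each, a library of, say, 10,000 reads gives roughly 500 reads apiece, so detection should be easy on nearly every tip.

My first worry is that near-identical variants within a genus can be amplification or sequencing errors from one bacterium, which might pad the core. But any particular error usually occurs at a small fraction of a percent of its parent's abundance, and DADA2 models that and folds such reads back into the parent. An extra core variant would have to escape correction on most tips, which is unlikely. Conversely, hundreds of identical reads a few bases from an equally abundant neighbour are far too many to be errors, so the real three won't be merged. Each population has a single V4 sequence, so divergent gene copies add nothing either.

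I also wonder about chimera removal, since one close relative can happen to look like a splice of the other two. The usual consensus method requires both supposed parents to be appreciably more abundant, and the variant to be flagged in most samples containing it. Three similarly abundant populations shouldn't meet that condition. They also clear the five-sample filter easily, because it counts across the survey, including the group with only four tips.

So I expect three separate core variants assigned to Granulosicoccus, each on nearly every tip across the sites and years, at roughly 5% of reads and about 15% together. SILVA will probably give them the same genus label without species names, but they will remain three rows representing three real populations unless you collapse the table by genus.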